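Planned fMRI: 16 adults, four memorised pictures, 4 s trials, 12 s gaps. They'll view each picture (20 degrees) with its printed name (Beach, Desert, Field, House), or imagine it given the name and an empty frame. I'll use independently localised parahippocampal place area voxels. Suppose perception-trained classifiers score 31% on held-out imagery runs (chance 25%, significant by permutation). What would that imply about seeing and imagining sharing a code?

I notice that the printed name appears in both conditions, so a classifier could in principle transfer by recognising letters. For that to explain six points above chance, these voxels would have to distinguish four short, similar-length words reliably, and that signal would have to influence weights learned while large scenes were on screen. That would worry me in early visual or word-selective cortex. The parahippocampal place area, however, responds weakly to text and strongly to scene layout, so the pictures should dominate training. Letter shape seems an unlikely explanation.

Could the preceding trial leak through? With onsets 16 s apart, little response remains, and with balanced order it shouldn't predict the current label.

I also wonder whether the name evokes scene knowledge without a vivid image. That would still engage patterns used in seeing, so it limits what I can say about conscious experience more than it undermines the overlap.

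I'd read 31% as modest but real evidence that seeing and imagining these pictures share some scene-specific activity in this region. A small effect is what I'd expect, since imagery is weaker and more variable than perception. It wouldn't show that the codes are identical, measure how much is shared, or reveal whether the common content is layout, category or finer detail.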